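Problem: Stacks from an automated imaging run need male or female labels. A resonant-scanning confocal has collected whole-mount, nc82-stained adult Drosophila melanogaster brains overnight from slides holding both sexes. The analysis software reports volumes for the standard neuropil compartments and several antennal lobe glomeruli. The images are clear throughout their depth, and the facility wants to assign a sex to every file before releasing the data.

The usual fix is to sort by glomerular or compartment volume, which leaves the best evidence unused. Glomeruli such as DA1 give a weaker signal than certain protocerebral regions, and those regions straddle standard compartments, so the volume table dilutes their enlargement. They were located by registration, but you can see them without it.

Open the raw slices beside male and female references at equivalent depths. First examine the ring encircling the mushroom body peduncle, the arch running above the central complex, and the lateral junction where they join. Call the brain male if these are expanded, and female if they are slender. Confirm at the pars intercerebralis region on the dorsal midline, which is also bigger in males. Consult DA1 last.

Expect almost no mistakes once you know the landmarks. Support for this comes from a single laboratory, so test yourself on new, coded brains of known sex using the same scan settings. If errors are more than occasional, recheck the landmarks and look for dorsal damage or a dim interior. Even staining needs two to three days at 4°C in each of the primary and secondary antibodies.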